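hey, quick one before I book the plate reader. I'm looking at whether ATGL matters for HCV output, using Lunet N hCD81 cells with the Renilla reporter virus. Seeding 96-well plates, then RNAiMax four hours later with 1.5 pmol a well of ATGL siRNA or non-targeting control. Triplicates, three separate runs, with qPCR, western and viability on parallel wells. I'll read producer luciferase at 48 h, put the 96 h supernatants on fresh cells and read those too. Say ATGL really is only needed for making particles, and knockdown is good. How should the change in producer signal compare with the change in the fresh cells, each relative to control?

Renilla in the producers mostly tracks viral RNA translation and replication, plus entry if you're starting by infection. The fresh cells only light up if the producers have also assembled and released infectious particles, so that's where a particle defect will show. Your Lunet cells have CD81 and can support reinfection, so reduced spread could trim the producer signal a bit, but at 48 h that should be a minor contribution.

Could the siRNA be hitting something else? To upset this prediction, it would have to silence something that appreciably affects replication or cell health, or happens to cancel the ATGL effect. Nothing here suggests that, and 1.5 pmol in roughly 100 µl is an ordinary dose of about 15 nM. Your viability and producer readings would also reveal any general damage.

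So expect the producer signal to stay near control, at most slightly down, while the fresh-cell signal falls clearly further. The fresh-to-producer ratio should drop below control, by an amount that depends on how much particle production relies on ATGL.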